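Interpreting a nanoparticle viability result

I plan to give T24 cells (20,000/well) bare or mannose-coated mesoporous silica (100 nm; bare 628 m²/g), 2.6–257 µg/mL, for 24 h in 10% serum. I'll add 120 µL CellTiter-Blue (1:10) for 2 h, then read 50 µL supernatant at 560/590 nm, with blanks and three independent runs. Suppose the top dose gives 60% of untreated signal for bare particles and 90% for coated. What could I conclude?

Let's follow the dye. Resazurin enters cells, is reduced to resorufin, diffuses out and is sampled in the supernatant. Could either form stay behind on the bare silica? Even if we leave all the particles in, 120 µL at the top dose holds about 31 µg, or roughly 190 cm² of surface. That is ample capacity, but we also need affinity. Losing 40% of the dye would require a partition coefficient of roughly 2,600 mL/g, whereas simply filling the pores gives about 1 mL/g. Both dyes are mostly anionic at this pH, and bare silica is negatively charged and has spent a day in serum. Such strong binding is unlikely.

Next, resorufin could be reduced further to a nonfluorescent product, but two hours at this cell density should cause little of that, and it would mainly lower the untreated signal. Finally, particles carried into our 50 µL could scatter light. Settled and cell-bound material stays behind, and the remaining dilute 100 nm silica scatters too weakly to explain a 30-point gap.

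So we can conclude that, at 257 µg/mL for 24 hours in serum, bare particles lower the culture's metabolic activity by about 40% and coated particles by about 10%. The coated preparation is better tolerated at equal mass, consistent with masking of membrane-damaging silanols. The loss could reflect death, slower growth or lower metabolism, so we should report relative viability rather than 40% killed.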